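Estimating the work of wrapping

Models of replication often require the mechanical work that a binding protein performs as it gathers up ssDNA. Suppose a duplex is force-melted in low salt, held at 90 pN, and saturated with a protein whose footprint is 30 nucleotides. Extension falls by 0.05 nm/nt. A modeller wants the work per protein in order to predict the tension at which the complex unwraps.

Multiplying force, footprint and shortening gives 135 pN·nm, but this may have little to do with wrapping. The melted complement usually remains attached, and a protein that couples the strands halves the tension on each.

First evaluate x(90) − x(45), where x(F) is bare ssDNA extension per nucleotide. The answer, about 0.05 nm/nt, could account for the whole signal. Then tether one strand by both ends, digest its partner, and remeasure at the same force, buffer and occupancy. Build the unwrapping model from that single strand's shortening, measured over a range of forces.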